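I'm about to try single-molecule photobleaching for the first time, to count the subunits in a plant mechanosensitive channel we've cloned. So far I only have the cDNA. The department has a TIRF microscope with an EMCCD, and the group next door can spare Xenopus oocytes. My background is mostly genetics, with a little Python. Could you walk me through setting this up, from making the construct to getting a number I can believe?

You'll express a GFP-tagged channel sparsely, count bleaching steps per spot and fit their distribution. Ulbrich and Isacoff (2007, Nature Methods) is the protocol to follow.

1. Fuse monomeric EGFP to each end separately, with a flexible linker, in an oocyte vector such as pGEMHE. Check function by patching or mutant rescue.
2. Make capped cRNA, inject a range of 0.05 to 5 ng in 50 nL, and incubate for 12 to 48 hours at 18°C.
3. Have your neighbors teach you vitelline membrane removal, then settle oocytes on very clean coverslips, dark side down for lower autofluorescence.
4. Record 488 nm TIRF movies at 10 to 30 frames per second, bleaching nearly everything within a minute. Aim below one spot per 2 µm², and focus on an adjacent area to preserve the first steps.
5. Extract background-subtracted traces from isolated, immobile spots (trackpy helps). Score several hundred blind, across three oocyte batches, logging rejects.
6. Fit a zero-truncated binomial, since only about 80% of GFPs fluoresce. A tetramer gives three and four steps about equally often.

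Believe the number when uninjected oocytes are nearly blank and known monomer and tetramer controls come out right. Above five subunits, counting becomes ambiguous, so for an MSL (probably a heptamer), confirm by crosslinking or mass photometry.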